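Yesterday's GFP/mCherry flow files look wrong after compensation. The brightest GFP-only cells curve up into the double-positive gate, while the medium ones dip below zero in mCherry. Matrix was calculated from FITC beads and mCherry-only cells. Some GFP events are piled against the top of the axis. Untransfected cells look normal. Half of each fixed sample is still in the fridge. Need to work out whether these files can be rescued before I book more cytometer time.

The files can probably be rescued, apart from the off-scale events. You appear to have two problems. Saturated GFP signals are underestimated, so too little spillover is subtracted and the brightest cells curve upwards. Meanwhile, FITC has a different spectrum from GFP, so the beads are probably overcompensating the medium cells.

1. On uncompensated data, gate out events at or near the GFP ceiling, including where the diagonal starts bending.
2. Recalculate the matrix using yesterday's on-scale GFP-only cells and mCherry-only cells, with untransfected cells as the negative.
3. Check that median mCherry in GFP-only cells matches the negatives across the retained range. Symmetrical spread below zero is normal on a biexponential plot.
4. Apply the same matrix and cutoff throughout, and record the fraction excluded from each sample.

If the medians are flat and you lose only a percent or two, use the files. Rerun if losses are substantial, differ between conditions or include the cells you care about. In cotransfections, the brightest GFP cells are often true double positives, so excluding them biases the result.

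For a rerun, lower the GFP voltage until your brightest sample sits comfortably on scale, then record the fixed single-colour controls at those settings. Use 561 nm excitation for mCherry if available. Keep the samples dark and run them within a few days.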